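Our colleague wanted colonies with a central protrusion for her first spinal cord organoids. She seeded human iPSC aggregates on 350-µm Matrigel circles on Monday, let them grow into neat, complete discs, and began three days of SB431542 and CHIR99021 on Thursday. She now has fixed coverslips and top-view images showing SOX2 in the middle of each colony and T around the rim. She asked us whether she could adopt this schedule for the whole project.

Most people would check the staining and approve the schedule. However, confinement usually produces a SOX2 center and T edge even in crowded colonies, so those images cannot establish shape. Her islands were full at induction, and full islands mostly become domes.

She should first take confocal side views, distinguishing a localized protrusion above a flat base from a dome spanning the colony.

The essential change is to induce earlier. She should feed the morning after seeding and inspect that afternoon. Once most islands are at least about half covered but still show bare matrix, she should start 10 µM SB431542 and 3 µM CHIR99021, renewing the medium daily for three days. If the islands have already filled, she should reseed with fewer cells. With this timing, she can expect most colonies to protrude during day three.

The density effect is largely qualitative and comes mainly from one line. Before fixing her schedule, she should compare roughly 50%, 70% and 90% coverage with a confluent control, choosing by protrusion frequency and height.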